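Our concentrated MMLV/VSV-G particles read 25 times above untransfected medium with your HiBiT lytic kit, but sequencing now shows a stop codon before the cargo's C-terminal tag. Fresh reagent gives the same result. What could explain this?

My best bet is background from the particles themselves. MMLV/VSV-G particles can give signal in the lytic assay without any tag, and untransfected medium misses it because it contains no particles. Viral peptides may weakly complement LgBiT, though that mechanism is unproven. Fresh reagent wouldn't change this background.

Next is stop codon readthrough, especially at TGA with the tag still in frame, since the assay can detect a tiny tagged fraction. Less likely are translation restarting downstream of the stop, or contamination with a correctly tagged plasmid or sample.

To separate these, make particles with no cargo, with the tag deleted, and with your current construct. Concentrate them identically, compare at equal p30, and read the producer lysates too. If the tag-free particles are equally bright, it is particle background, and they become your blank. If only the current construct glows, run a HiBiT blot on its lysate. A roughly full-length band suggests readthrough or an intact contaminating plasmid, while a smaller one suggests internal initiation. Retransforming and sequencing a single colony deals with a mixed stock.

Read one aliquot with substrate but no LgBiT as well, because signal there points to NanoLuc contamination.

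Either way, remove the stop, sequence the whole plasmid, and don't count the present readings as loading. Judge the repaired construct against about three tag-free preps at equal p30, and call it detected only if it exceeds their mean by three standard deviations. If it barely exceeds them, measure the cargo by western blot or its own activity.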